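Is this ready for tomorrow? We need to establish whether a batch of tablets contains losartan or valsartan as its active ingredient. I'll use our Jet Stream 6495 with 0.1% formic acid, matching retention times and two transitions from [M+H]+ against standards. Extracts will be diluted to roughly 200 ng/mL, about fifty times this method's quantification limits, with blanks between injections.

A standard additive can leave particular compound classes responding far below their best, and you have a known example. On your source, most sartans can give around tenfold more [M+H]+ with 1 mM ammonium fluoride. Why is unknown, and herbicide acids and perfluorinated acids in negative mode differ by a mere 20–40%.

For that shortfall to change a conclusion, though, a peak has to be near the limit of measurement. Yours will be about fifty times above limits that already apply to formic acid. You may well be giving up signal, but whichever drug is present will be unmistakable, and the standards will experience the same conditions. A taller peak would identify the same ingredient. Go ahead tomorrow with the method as written.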